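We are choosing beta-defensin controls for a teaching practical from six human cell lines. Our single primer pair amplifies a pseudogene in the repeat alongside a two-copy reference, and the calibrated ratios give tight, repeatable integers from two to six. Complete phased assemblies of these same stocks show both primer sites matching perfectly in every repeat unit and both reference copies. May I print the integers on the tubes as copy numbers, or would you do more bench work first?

Go ahead and print them. A ratio assay using one primer pair can read a whole copy low when a variant in a binding site prevents that copy from amplifying. That possibility matters when the sites are unexamined, especially in pseudogenes, because tight replicates cannot reveal it.

Your assemblies show intact sites in every target and reference copy of these very stocks, so that cause is absent. Label each tube with its line and copy number, and run your usual calibrators and no-template control in the practical. No extra assay or qualification is needed.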